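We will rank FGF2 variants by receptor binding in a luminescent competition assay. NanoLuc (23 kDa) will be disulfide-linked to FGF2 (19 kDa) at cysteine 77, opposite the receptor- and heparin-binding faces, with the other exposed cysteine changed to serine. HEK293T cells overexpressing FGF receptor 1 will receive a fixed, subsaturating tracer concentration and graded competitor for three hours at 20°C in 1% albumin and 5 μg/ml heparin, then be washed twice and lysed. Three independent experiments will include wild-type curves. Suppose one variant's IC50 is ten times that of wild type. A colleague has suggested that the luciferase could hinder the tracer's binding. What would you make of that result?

The tracer reports how much receptor the unlabelled competitor leaves available. For competition at equilibrium, IC50 = Ki × (1 + [tracer]/Kd), where Kd belongs to the tracer. Because wild type and variant face the same tracer at the same concentration, the bracketed term cancels from their IC50 ratio.

The luciferase is large enough to make hindrance worth considering, although attachment opposite the binding faces makes a severe effect unlikely. Even if it weakened tracer binding severalfold, it would reduce the signal and alter the same factor for both curves. Neither competitor carries the enzyme. Hindrance would matter only if too little displaceable signal remained to fit a curve, and measurable wild-type and variant IC50 values show that enough remains.

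The colleague's suggestion therefore does not change the interpretation. Report the ratio to the matched wild-type curve as a geometric mean with its confidence interval across the three experiments. The variant binds FGF receptor 1 with about tenfold lower apparent affinity than wild type under these conditions, and should be ranked accordingly.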